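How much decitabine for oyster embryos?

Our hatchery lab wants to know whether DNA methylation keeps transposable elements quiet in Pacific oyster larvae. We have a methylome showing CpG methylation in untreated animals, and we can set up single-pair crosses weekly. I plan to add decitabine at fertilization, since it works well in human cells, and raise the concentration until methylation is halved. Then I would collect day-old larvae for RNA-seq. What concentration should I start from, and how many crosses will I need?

Best answer: Leave the choice of drug open for now. Cytidine analogs transfer unreliably to invertebrate embryos, even between related species. Decitabine can stop the first division, 5-azacytidine can wreck development without detectably demethylating, and zebularine may remove only a few percent. Pushing for half could simply kill your cultures.

1. Run several compounds side by side with matched solvent controls. Include zebularine at 10, 25, 50 and 100 µM and the non-nucleoside DNMT1 inhibitor GSK-3484862 at about 5 µM. The latter can remove most methylation from sea anemone embryos without visible harm, but you must check it in oysters at your stage.

2. Score first cleavage, gastrulation, survival, size and larval organs, including the gut and ciliary band. Count arrested or disorganized embryos separately from small but patterned larvae. Deformity is no evidence of demethylation.

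3. Measure methylation in at least three independent crosses by shallow enzymatic methyl sequencing with conversion controls. Divide methylated CpG calls by all CpG calls, and subtract each treated value from its paired control. Report that absolute loss and its fraction of the control value.

4. Take the lowest dose that reproducibly lowers methylation while preserving gastrulation and the body plan. A slight loss in somewhat stunted larvae is acceptable.

5. For 80% power to detect that loss, use roughly 8(s/d)² + 2 crosses, where s is the standard deviation of paired differences and d is the loss expected from your pilot. If they are equal, you need ten.

6. Confirm the global loss in the main experiment. Analogs trap methyltransferases and cause scattered loss, so you may find no significant differentially methylated regions.

7. Check that responding loci were methylated in controls, and suspect indirect or off-target effects otherwise. Separate intergenic transposon copies from those that could reflect host gene transcription.

Even an effective drug may be toxic, so a causal claim needs independent evidence, such as genetic disruption of DNMT1.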